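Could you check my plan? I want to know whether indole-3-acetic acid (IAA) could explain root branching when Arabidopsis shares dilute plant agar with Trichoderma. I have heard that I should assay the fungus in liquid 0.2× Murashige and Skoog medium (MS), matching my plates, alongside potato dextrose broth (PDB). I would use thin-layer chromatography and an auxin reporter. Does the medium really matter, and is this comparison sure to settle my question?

Yes, the medium matters. Certain strains give an IAA-position spot and active extracts in PDB with tryptophan, yet neither a spot nor clear activity in 0.2× MS with tryptophan. Those same strains stimulate lateral roots on MS agar. Nobody needs to know why to use the comparison, which is fortunate, since an effect of pH or sugar on synthesis remains conjecture.

And yes, running both media is the right design. PDB alone can lead you to credit IAA that is undetectable in your plant medium, while MS alone overlooks producers.

Set up each with and without 10 mM L-tryptophan. Check that any spot matches the standard in position and colour, and whether it depends on tryptophan. Apply the extracts to DR5::GUS seedlings beside solvent and IAA controls. Believe a negative only if you recover IAA spiked into MS.

It will not settle the cause of branching, though. A convincing, active MS extract keeps IAA a candidate, and a negative leaves trace or root-induced IAA open. Run the comparison now, and book mass spectrometry of the actual co-culture for either outcome.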